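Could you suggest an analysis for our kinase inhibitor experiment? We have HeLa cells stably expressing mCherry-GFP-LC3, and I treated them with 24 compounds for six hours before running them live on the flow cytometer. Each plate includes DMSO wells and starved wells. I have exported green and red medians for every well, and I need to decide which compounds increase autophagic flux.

Score the loss of each colour separately. GFP loss reports autolysosome formation, and mCherry loss reports degradation. At six hours, red can have fallen almost as far as green, so dividing one by the other can erase a real response.

Repeat the plates alongside HeLa cells expressing mCherry-GFP without LC3, treated identically, because nonspecific fluorescence shifts can be a sizeable part of a modest effect. For each line and colour, calculate F = treated median / same-plate DMSO median, then R = F(LC3 line) / F(control line). Formation is 1 − R(GFP), and degradation is 1 − R(mCherry).

Plot these against each other, with thresholds from DMSO variation over at least three independent experiments. Choose candidates by positive formation. Positive degradation as well supports complete flux, while formation alone suggests that breakdown is lagging. Retest across doses and confirm by LC3 immunoblotting with and without bafilomycin A1.

Results differ between labs, so check in a starvation time course that both colours fall in your cells and that bafilomycin largely prevents this.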